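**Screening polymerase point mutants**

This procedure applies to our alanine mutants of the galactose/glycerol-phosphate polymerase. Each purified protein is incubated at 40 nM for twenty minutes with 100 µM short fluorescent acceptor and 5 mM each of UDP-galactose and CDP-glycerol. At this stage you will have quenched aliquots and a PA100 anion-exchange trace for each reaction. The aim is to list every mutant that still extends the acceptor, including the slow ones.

1. Never score an unmoved peak as inactive. Galactose shortens retention and glycerol-phosphate lengthens it, so five added repeats can nearly co-elute with acceptor.
2. Confirm that known short products separate from acceptor on 25% polyacrylamide, because resolution varies.
3. Run aliquots there, mixed 1:1 with 2 M sucrose, beside acceptor, wild-type, no-enzyme, no-acceptor and single-donor controls.
4. Image fluorescence before Alcian blue and silver staining, which may miss very short chains.
5. Count acceptor-dependent ladders or smears distinct from acceptor and single-transfer bands as active, since these show repeated addition.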